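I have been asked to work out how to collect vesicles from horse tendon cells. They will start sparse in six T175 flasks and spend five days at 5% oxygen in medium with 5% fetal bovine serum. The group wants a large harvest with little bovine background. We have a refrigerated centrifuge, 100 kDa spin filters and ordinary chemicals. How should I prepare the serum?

Whatever I choose has two jobs: taking something out, and leaving the remainder fit for use. If I rank separations on the first job alone, I may pick one that wins by removing almost everything.

The spin filters would be that sort of winner. They catch nearly all the particles, but also most of the protein and about half the TGFβ activity. My sparse cultures need to multiply, and mesenchymal stem cells can lag in this filtrate even when given 10%. For tendon cells that is only a suspicion, but if it holds I will have fewer producers and a smaller harvest, perhaps with no dead cells to warn me.

Precipitation with polyethylene glycol (PEG) appears to clear particles about equally well while keeping around half the protein instead of an eighth. The evidence is narrow, but I will start there. I will mix four volumes of serum with one of sterile 50% w/v PEG 6000, leave it overnight at 4°C, and spin for 30 minutes at 1,500 × g. The supernatant, sterile-filtered, goes into medium at 5%.

That equals 4% original serum, so my pilot will use 4% untreated serum as its reference. I will seed the large flasks only if cell numbers keep pace for all five days.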